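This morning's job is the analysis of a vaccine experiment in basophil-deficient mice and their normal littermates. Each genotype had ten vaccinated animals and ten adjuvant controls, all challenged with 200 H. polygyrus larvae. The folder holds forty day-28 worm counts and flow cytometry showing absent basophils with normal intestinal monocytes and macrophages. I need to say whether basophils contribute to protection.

I would worry about losing a group if monocytes or macrophages were impaired, as in unvaccinated CCR2 knockouts, which can die with intestinal bleeding when larvae emerge on days 7–9. Here those cells are intact, and all forty mice provided a count, so the ordinary four-group analysis applies.

I'll model burden against genotype, vaccination and their interaction. For each genotype, I'll calculate protection as 1 − (vaccinated mean / its own control mean), with a confidence interval. Clearly weaker protection in the deficient mice would indicate that basophils contribute.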